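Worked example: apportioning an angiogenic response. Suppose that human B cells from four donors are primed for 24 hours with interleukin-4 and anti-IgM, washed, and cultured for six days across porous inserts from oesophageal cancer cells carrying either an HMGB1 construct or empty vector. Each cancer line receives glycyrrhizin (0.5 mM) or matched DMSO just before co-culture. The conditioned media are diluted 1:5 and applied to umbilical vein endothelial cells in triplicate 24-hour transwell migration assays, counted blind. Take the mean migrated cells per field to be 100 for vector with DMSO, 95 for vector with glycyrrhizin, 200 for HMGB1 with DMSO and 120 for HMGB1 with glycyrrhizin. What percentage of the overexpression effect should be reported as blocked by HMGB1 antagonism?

Overexpression adds 200 − 100 = 100 cells per field with DMSO and 120 − 95 = 25 with glycyrrhizin. The drug therefore removes 75 of the 100 extra cells. Comparing 200 directly with 120 would give 80, but that includes five cells also lost in the vector arm.

The main concern is that 0.5 mM glycyrrhizin could act on the cancer cells, B cells or endothelium independently of HMGB1, with up to 0.1 mM carried into the migration assay. To explain the fall from 200 to 120, general suppression would have to be about 40%. The vector arm receives the same exposure and loses only 5%, some of which may reflect inhibition of endogenous HMGB1. Treating that loss as proportional gives stimulation of 2.0-fold without drug and 1.26-fold with it, or about 74% blockade, so the correction hardly matters. An off-target action confined to the stimulated response remains possible, but nothing here points to one.

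A second question is whether the drug could be used up over six days. Even a generous, rough estimate of 1 µg/mL secreted HMGB1 is only about 40 nM, over ten thousand times less than the glycyrrhizin, so binding to the target cannot exhaust it. The affinity is weak, with a dissociation constant of roughly 0.1 to 0.2 mM, giving about 70 to 85% occupancy before allowing for serum binding, and less after dilution. Substantial but incomplete inhibition is therefore plausible, and the remaining response need not be independent of HMGB1.

The figure to report is 75% of the overexpression effect blocked by glycyrrhizin, calculated as (100 − 25)/100. HMGB1 antagonism is the reasonable interpretation, and the percentage applies to endothelial migration at this dose and medium dilution.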